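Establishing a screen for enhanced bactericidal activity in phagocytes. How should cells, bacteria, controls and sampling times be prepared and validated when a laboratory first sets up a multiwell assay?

Build the assay so that untreated cells kill only about 30 to 50 percent of ingested bacteria by the main readout, leaving room to see improvement. Establish this with a pilot time course, changing the bacterial strain if killing is too fast. With Dictyostelium, harvesting denser cultures (2 to 5 million per mL) can also slow killing, but confirm this for your strains, check that uptake stays normal and match harvest densities across conditions.

Use phagocytes at a consistent passage and differentiation state. For macrophages, seed about 30,000 to 50,000 per well in 96-well plates the day before, without antibiotics, and fill the edge wells with buffer. Grow bacteria to mid-log phase, wash, disperse clumps and calibrate optical density against colony counts. If you opsonise, use one serum lot. Try 1, 5 and 10 bacteria per cell, and plate each inoculum.

Synchronise contact by spinning at about 300 g for 5 minutes, allow 20 minutes of uptake at 37 °C (about 22 °C for Dictyostelium), then wash three times. Sample immediately and at 30, 60, 120 and 240 minutes. Gentamicin can suppress extracellular bacteria, but use the lowest effective exposure because it can enter cells and mimic killing. Lyse in 0.1 percent Triton X-100, after checking that your bacteria tolerate it, and plate dilutions. Normalise to each treatment's own starting count so that altered uptake is not mistaken for killing.

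Every plate needs vehicle, bacteria-only and cell-only wells, plus a killing inhibitor such as bafilomycin A1 and an enhancement control such as overnight interferon gamma priming for macrophages, both verified with your organism. Keep DMSO constant, ideally at 0.1 to 0.2 percent. An inhibitor alone cannot show that the assay detects gains.

Colony counts suit small screens. For larger ones, use luminescence or imaging validated against those counts. Before screening, run control plates on three days, aiming for a Z′ near 0.5 between vehicle and enhancer, and add replicates if it is lower. Retest hits across doses, on bacteria alone and for phagocyte survival, since dead or detached cells are a common source of false hits.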